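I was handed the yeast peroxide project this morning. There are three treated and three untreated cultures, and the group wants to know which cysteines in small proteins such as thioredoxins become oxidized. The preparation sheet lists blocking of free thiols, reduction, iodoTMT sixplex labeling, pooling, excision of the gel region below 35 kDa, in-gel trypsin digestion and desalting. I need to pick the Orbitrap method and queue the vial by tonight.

Most people would reach for a single stepped HCD scan, around 30/40/50%, and read sequence and reporters together. I should check whether anything here argues against that.

Small proteins carrying iodoTMT do make me pause. If I were spraying them intact, those energies would identify plenty while giving six reporters for maybe one in four of the cysteine-containing ones. I would then use CID at 25% for identification, add HCD at 80% to drive off the reporters, and put up with the slower cycle.

But the sheet says the gel slice was digested. The 35 kDa cutoff only describes which proteins were collected, and what reaches the collision cell will be tryptic peptides. Their sequence ions and reporters appear over a similar energy range, so I expect nearly complete channels wherever a labeled peptide has decent signal. Doubling the scans would lose me sites for no real gain.

I will queue the ordinary stepped method, apply our usual signal and interference filters, and compare treated with untreated at each labeled cysteine.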